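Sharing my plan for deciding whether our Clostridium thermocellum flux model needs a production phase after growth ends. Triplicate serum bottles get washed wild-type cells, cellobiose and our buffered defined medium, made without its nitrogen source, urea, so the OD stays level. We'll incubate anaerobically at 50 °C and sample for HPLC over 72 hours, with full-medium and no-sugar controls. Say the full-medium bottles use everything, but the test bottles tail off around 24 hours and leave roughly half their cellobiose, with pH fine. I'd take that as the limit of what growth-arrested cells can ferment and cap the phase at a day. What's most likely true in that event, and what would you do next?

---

A stall with half the cellobiose left and acceptable pH is neither substrate exhaustion nor acidification. The full-medium bottles finish the same sugar at the same temperature, which makes 50 °C or accumulated ethanol and hydrogen unlikely to be the sole cause. Too little biomass would give slow, continuing consumption, so a plateau suggests that the cells are losing activity.

The question is whether they lose it because growth has stopped or because of how it was stopped. Omitting urea removes the nitrogen supply for replacing enzymes as well as for making new cells. Moreover, C. thermocellum excretes amino acids, notably valine, as fermentation products. Washed cells given abundant sugar could therefore drain their own nitrogen while their enzymes wear out. A level OD would not reveal that decline, and neither control separates it from a general effect of arrest. Cells that stop growing for another reason, with nitrogen still available, might ferment for much longer.

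Adding urea back would not settle this, since it would restore growth too. The informative comparison is a second way of arresting growth that leaves nitrogen in place. Sulfur limitation is a reasonable candidate. It also restricts protein synthesis, but valine export would not drain the missing element.

The likeliest reading, held with moderate confidence, is that the one-day limit belongs to nitrogen starvation and understates what arrested cells can do. The phase should not be capped yet. The next experiment should run the urea-free bottles beside bottles with normal urea, no sulfate and cysteine reduced as far as anaerobic conditions allow, using the same washed inoculum and confirming that OD stays level. Continued cellobiose consumption and product formation well beyond 24 hours would rule out a general one-day cap, whereas a matching stall would make it a defensible approximation.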